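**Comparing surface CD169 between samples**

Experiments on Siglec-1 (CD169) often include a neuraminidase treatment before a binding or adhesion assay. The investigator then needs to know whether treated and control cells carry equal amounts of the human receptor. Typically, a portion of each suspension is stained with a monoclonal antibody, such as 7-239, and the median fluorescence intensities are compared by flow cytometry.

The choice of clone matters here. Neighboring sialic acids can hide Siglec-1 even from a nanomolar antibody, so 7-239 staining tends to increase after digestion without any gain in receptor. Clone 7D2, though likewise ligand-blocking, is much less affected. Stain separate aliquots with each, subtract background, and calculate treated-to-control ratios. Judge abundance from 7D2. When it holds nearly steady, read a rise in 7-239 as improved access. This distinction rests on limited work in one cell line and should be verified in each new system.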